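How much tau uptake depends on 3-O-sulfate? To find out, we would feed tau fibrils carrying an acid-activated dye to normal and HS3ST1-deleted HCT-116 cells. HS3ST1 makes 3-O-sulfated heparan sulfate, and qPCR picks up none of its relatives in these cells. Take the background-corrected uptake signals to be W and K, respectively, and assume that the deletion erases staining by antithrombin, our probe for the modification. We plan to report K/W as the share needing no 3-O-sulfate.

A knockout subtracts only what depends on the deleted gene. Thus 1 − K/W is the fraction of uptake lost with HS3ST1. For tau fibrils in HCT-116 cells it is about half, and active enzyme restores uptake whereas inactive enzyme does not. Confirm yours with both forms and mock transfection.

Interpreting K/W as proposed adds the premise that the knockout contains no 3-O-sulfate. However, qPCR measures transcripts and staining measures antithrombin sites. Mass spectrometry finds most of the measured 3-O-sulfated material still present in this knockout, although its role in uptake is undecided.

The premise therefore needs its own measurement for each structure:

Fraction retained = amount in knockout / amount in wild type.

Obtain these amounts from equivalent samples by liquid chromatography-tandem mass spectrometry of heparinase digests, using carbon-13 standards for several 3-O-sulfated structures. Require good recovery and a clean medium-only blank, tracing any blank signal before repeating. Claim loss only for structures whose amounts fall, and report K/W as the share of uptake remaining without HS3ST1 products.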